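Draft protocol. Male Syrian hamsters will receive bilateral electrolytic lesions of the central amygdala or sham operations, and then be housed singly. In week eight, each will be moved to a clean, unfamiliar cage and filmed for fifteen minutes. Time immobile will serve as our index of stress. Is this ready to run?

Comments. The lesion permanently eliminates a mainly inhibitory region, while the readout is an absence of movement. When inhibition is withdrawn, connected tissue may start to seize, and the resulting stillness is easily misread. Here it would raise the lesioned hamsters' stress scores, creating an increase or hiding a decrease.

Mice that chronically lack these GABAergic neurons can become epileptic in one to two months, probably through disinhibition, and a cage change appears to provoke attacks. Hamsters may differ, and electrolytic lesions also cut passing fibres, so check before relying on the index:

1. Fit both groups with skull EEG electrodes.
2. Record synchronized video-EEG for several home-cage days, then through the move and all fifteen minutes.
3. Examine immobile bouts for spikes, or discharges followed by flattening, using baseline and sham traces to set thresholds.
4. Report seizure incidence, and immobility with and without ictal and postictal periods.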